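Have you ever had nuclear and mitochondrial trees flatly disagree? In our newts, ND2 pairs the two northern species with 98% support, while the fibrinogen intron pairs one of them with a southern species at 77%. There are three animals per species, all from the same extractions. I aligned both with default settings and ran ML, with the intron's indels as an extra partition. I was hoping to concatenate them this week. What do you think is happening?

Such disagreement is common in newts, but 77% from one intron is modest support, and I'd first suspect the alignment and indel partition. Rerun the intron without that partition before concatenating.

- If the grouping collapses, it rested on the gaps. Default alignments can line up unrelated indels, and coding each column counts one long deletion many times. Realign with MAFFT L-INS-i or PRANK, mask ambiguous repeats, and code each indel once under a binary model with ascertainment correction.
- If it survives on clean substitutions, mitochondrial introgression between the northern species is my next bet. Look for unusually similar ND2 haplotypes, especially where their ranges meet. Animals far from the contact zone are the best test.
- If ND2 divergence is deep and unrelated to geography, incomplete lineage sorting becomes more plausible, particularly with a short internal branch. Two loci cannot separate it from old introgression.

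Also translate ND2 to look for stops suggesting a nuclear copy, and check the intron traces for length heterozygotes, which can produce false calls.

If the conflict vanishes, go ahead with a partitioned concatenation this week, bearing in mind that ND2 will dominate. If it persists, present both gene trees. Resolving it would take more nuclear loci and a coalescent analysis such as StarBEAST.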